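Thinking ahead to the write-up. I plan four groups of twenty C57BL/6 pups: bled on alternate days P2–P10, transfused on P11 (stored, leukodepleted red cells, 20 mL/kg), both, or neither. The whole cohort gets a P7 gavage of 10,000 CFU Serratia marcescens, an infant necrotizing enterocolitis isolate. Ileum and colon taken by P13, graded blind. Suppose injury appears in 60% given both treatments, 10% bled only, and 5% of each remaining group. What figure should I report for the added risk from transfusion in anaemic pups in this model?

The comparison you need is between bled pups with and without transfusion, which is 12 of 20 against 2 of 20. Comparing with the untreated group would fold in the effect of bleeding itself.

The Serratia deserves a thought, since a clinical isolate could injure the gut in its own right. But every group receives it, four days before transfusion, and only 5% of pups with neither treatment are injured. Even combined with bleeding it gives only 10%, and that background is already in your comparator. The organism may well help transfusion to injure an anaemic gut, which this design cannot tell you. That would limit extrapolation to pups with other flora, but it would not bias the effect within this model, where the gavage is part of the definition.

The other risk is losing pups before P13, because dropping early deaths could remove the worst injuries. It would take about ten missed cases in the bled-only group to erase the difference, so an occasional loss will not change the conclusion. Just keep pups sampled early in their assigned groups.

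Report an absolute added risk of 50 percentage points, from 10% to 60%, with a 95% confidence interval of roughly 20 to 70 points before any allowance for litter clustering. The risk ratio is 6, but it is much less stable because it rests on two cases in the comparator. Transfusion added no observed risk in unbled pups, so the additive interaction is also 50 points. You could write: “In anaemic C57BL/6 pups gavaged with Serratia marcescens on P7, transfusion of stored, leukodepleted red cells increased the incidence of histological intestinal injury by P13 from 10% to 60%, an increase of 50 percentage points.”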